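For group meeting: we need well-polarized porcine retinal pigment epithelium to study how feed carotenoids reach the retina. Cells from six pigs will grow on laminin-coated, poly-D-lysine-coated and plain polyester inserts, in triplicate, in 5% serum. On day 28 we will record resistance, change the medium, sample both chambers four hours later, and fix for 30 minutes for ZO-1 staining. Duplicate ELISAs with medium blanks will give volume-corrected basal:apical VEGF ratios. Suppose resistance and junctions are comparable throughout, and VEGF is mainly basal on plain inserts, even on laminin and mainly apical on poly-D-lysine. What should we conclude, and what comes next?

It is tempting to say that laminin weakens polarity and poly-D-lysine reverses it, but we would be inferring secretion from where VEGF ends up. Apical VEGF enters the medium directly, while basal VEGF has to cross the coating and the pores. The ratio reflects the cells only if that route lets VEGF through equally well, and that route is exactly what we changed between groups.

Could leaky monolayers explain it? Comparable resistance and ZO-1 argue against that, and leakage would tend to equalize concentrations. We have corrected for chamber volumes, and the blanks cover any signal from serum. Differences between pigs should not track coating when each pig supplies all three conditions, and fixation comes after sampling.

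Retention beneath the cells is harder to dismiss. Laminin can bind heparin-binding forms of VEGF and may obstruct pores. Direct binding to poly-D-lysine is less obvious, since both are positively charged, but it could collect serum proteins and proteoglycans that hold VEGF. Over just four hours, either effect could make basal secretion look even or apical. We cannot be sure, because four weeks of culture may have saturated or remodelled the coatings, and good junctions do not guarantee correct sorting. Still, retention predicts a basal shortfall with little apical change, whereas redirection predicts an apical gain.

Those amounts would only be a hint, because a coating might also change total production. Would we have any reason to prefer plain inserts if we set the doubtful measurement aside? We would have none, since resistance and junctions are comparable. The three surfaces therefore remain unranked, and choosing now could mean discarding our best cultures.

We need to see sorting in the cells themselves, where passage through the support plays no part. We will take pieces of the fixed day-28 membranes, prepare frozen cross-sections and stain for bestrophin-1, a standard basolateral marker of pigment epithelium. For each insert, we will measure fluorescence per unit area on both faces and calculate the basolateral to apical ratio. Basolateral enrichment on a coating would argue against lost or reversed polarity, whatever its VEGF ratio. The carotenoid work will go on the surface that scores consistently highest across the six pigs or, if none stands out from the variation between animals, the one that most dependably gives good monolayers.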